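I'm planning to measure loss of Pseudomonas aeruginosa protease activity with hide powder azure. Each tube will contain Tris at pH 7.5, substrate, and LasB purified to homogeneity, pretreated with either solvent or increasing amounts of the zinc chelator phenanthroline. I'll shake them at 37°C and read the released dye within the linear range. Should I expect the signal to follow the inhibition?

Yes. Blocking one enzyme and watching a substrate that many can digest does give me pause, since a second route can preserve an outcome after the first fails. Bacteria engineered to insert phosphoserine, for instance, can keep making full-length protein by putting in ordinary amino acids. Hide powder can likewise miss the protease loss in lasR mutant filtrates, possibly because other secreted enzymes keep cutting it, which is why those are classified on casein and elastin.

But such masking requires something else to do the cutting, and your tubes hold a single purified protease. LasB needs zinc, so expect dye release to fall towards the blank as the chelator rises. Go ahead with hide powder, subtract your usual enzyme-free blank, and express each reading relative to the solvent control.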